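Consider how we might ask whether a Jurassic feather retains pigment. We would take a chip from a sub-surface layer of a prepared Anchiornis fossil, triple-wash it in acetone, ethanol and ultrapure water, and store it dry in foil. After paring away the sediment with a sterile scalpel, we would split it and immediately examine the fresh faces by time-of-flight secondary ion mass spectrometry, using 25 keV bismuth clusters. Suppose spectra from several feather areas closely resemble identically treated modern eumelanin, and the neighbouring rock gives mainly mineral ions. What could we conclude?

Time-of-flight secondary ion mass spectrometry samples the outermost few nanometres, so the first concern is whether the signal comes from handling, consolidants or other recent contamination. To mislead, such material would have to reach a sub-surface layer, survive three solvents, appear on freshly split faces and follow the feather while sparing the adjacent rock. It would also have to mimic eumelanin, whereas common glues, silicones and skin lipids give recognisably different ions. That combination is unlikely.

A second concern is specificity. The beam breaks eumelanin into small carbon- and nitrogen-bearing fragments, none of which is unique to it, and other aged organic matter can yield some of the same ions. A match based on a few peaks would therefore be weak. Close resemblance across the pattern of masses and relative intensities, repeated in several areas against an identically treated standard, is much harder to obtain by accident. The mineral spectrum of the neighbouring rock also argues against a general organic background.

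Finally, some microbes make melanin. For them to explain the result, they would have had to deposit a durable, eumelanin-like polymer selectively across several feather areas. Nothing described suggests such growth, while feathers are ordinarily rich in eumelanin, a cross-linked material that resists decay unusually well. The animal's own pigment is the more economical explanation, and electron microscopy showing melanosome-shaped bodies in the same areas would strengthen it further.

The reasonable conclusion is that the sampled feather retains eumelanin, or its recognisable, somewhat altered residue, most probably original to the animal. This supports dark pigmentation in those areas. It does not establish the original concentration, the exact hue or the pattern of the whole plumage, since other pigments and structural colour may have been lost.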